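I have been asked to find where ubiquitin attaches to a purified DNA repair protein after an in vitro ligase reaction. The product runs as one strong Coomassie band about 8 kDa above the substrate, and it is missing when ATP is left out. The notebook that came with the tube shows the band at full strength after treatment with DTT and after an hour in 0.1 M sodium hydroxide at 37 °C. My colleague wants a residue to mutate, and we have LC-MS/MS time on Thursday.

Does this sample need special handling? It might if ubiquitin sat on cysteine, serine or threonine. DTT cleaves thioesters, and heat or a long, mildly alkaline digest can remove ester-linked ubiquitin. An abundant conjugate can still leave enough to identify, but I would check my preparation with a charged E2 and its active-site serine mutant, and keep scarce material unheated.

This band, however, lost nothing in DTT or sodium hydroxide. A thioester or oxyester would have broken under those treatments. I am dealing with an amide, most likely on lysine, and it will tolerate the routine preparation. Ester standards and an acidic digest would add nothing.

I will boil the product in reducing sample buffer, run the gel, and cut out the band and the matching region of the no-ATP lane. After alkylating with chloroacetamide, I will digest overnight with trypsin in ammonium bicarbonate. The search will allow 114.0429 Da on lysine and the protein's amino terminus. My colleague will get whichever site has an accurate precursor, localising fragments and no signal in the control.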